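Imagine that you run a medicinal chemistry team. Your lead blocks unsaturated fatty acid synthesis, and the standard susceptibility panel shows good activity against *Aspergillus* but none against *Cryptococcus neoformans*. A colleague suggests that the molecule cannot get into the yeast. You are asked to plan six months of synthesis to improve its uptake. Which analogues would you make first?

Make none yet, because your lead may already work. That panel ran in air. At the 5% CO2 found in tissue, *Cryptococcus* has altered membranes, and an apparently useless inhibitor can stop its growth. We have only one example with this mechanism, so check yours. Inoculate two dilution plates from one culture, and give one air and the other 5% CO2, both for 72 hours at 35°C with their own healthy controls. Divide the minimum inhibitory concentration in air by that in CO2. If you repeatedly get four or more, with CO2 potency near the *Aspergillus* level, rethink that synthesis plan.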